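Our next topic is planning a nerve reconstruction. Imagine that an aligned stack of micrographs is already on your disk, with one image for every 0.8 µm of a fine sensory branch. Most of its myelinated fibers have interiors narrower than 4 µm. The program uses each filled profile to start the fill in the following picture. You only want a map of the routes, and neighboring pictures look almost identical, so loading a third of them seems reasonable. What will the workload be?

It will probably involve more corrections than loading everything. Write down the product that matters: total stops = axons × images × stops per axon per image. You have divided the middle term by three, but the last term does not stay put. With fibers this fine, it grows more than fourfold, leaving you roughly 45 percent worse off. Even alternate images add about 35 percent.

Wanting only routes does not help, because the starting point must still land inside the next profile. Small profiles drift, deform and sit slightly out of register, which probably explains why they are so easily missed. An estimate based on tilt and radius leaves those irregularities out.

So load the complete stack. These percentages have a narrow basis, and bigger fibers or software that predicts motion may behave differently. To check your case, follow one representative set of fibers through a short segment using every image, every second image and every third. Then compare the total interruptions for that segment.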